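A number worked out in one setting carries that setting with it. Microbiologists meet this when an oxidant dose that only delays a liquid culture leaves agar plates bare. Crowded cells probably use up the chemical together, while lone cells on agar keep receiving more. The dose described the culture as much as the organism.

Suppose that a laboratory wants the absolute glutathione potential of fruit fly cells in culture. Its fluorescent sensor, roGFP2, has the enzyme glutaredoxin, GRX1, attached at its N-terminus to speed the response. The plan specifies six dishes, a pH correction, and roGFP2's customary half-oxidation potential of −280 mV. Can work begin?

That last figure has also travelled, and may make its new subject look deceptively like its old one. The bare sensor is the liquid culture, and the enlarged sensor is the plate. This time no empty plate gives warning: the cells simply appear more oxidized than they are.

Enzymes do not shift equilibria, but attaching one changes a protein, possibly by straining it. The available measurements, still few, place this fusion's midpoint near −290 mV, against −278 mV without the attachment. The plan would therefore err by about 10 mV. Before converting any images, the laboratory should equilibrate both purified proteins for 2–3 hours in degassed buffers of known potential at pH 7.0, and use the midpoint fitted to the fusion.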